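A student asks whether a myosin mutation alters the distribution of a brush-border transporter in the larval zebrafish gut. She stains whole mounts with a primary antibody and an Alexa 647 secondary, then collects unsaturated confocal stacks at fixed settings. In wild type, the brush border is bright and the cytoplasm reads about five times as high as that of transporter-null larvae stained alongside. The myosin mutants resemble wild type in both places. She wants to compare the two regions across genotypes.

**1. When can this kind of stain conceal a transport defect?**

It can do so when protein in transit is too sparse to detect even in wild type, while weakened transport still labels the destination. Both genotypes then have blank cytoplasm whatever it contains. That calls for amplification with a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide.

**2. Does her experiment have that problem?**

It does not. Wild-type cytoplasm reads well above the null, so the fainter pool is visible and specific, and a decrease would register. She should keep her conjugated secondary. Amplifying would add background while sacrificing sharpness and a roughly linear response.

**3. How should she finish the comparison?**

She should outline brush border and cytoplasm separately, subtract the corresponding null background, and average the cells within each larva. She can then estimate the genotype difference for each region, with a confidence interval, treating larvae as replicates. If the intervals are narrow and near zero, she can report that the mutation has little or no effect on either pool.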